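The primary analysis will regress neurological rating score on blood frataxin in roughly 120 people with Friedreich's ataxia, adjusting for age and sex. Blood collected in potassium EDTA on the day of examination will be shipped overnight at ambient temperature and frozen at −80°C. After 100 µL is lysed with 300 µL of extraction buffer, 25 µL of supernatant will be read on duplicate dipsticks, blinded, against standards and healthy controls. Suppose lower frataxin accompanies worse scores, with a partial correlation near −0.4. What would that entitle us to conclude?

It helps to ask what the dipstick sees in whole blood. These assays were developed on nucleated cells, where frataxin is mainly mitochondrial and loading can be matched by cell protein. Much of whole-blood frataxin instead comes from red cells, which lack mitochondria and carry an extramitochondrial form, and your loading is by volume. That would undermine the analysis if the red-cell pool were unrelated to the genetic defect, but it comes from the same gene and is also reduced by the GAA expansion. Haematocrit differences, roughly 10% between people and partly absorbed by adjusting for sex, are small beside the severalfold range of frataxin among patients. They should mostly add noise.

I also wondered whether one draw represents a person's baseline. Red cells circulate for about four months, which buffers daily changes, and the underlying deficiency is genetically set. To create your correlation, fluctuations or overnight shipping losses would have to track neurological severity, which is unlikely with uniform handling. Random variation would slightly weaken the association, and you aren't estimating a treatment effect.

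The more substantial limit is that repeat length influences both blood frataxin and age at onset. At a given age, people with less frataxin will generally have been ill longer. This is consistent with frataxin deficiency driving the disease, but the regression cannot separate longer illness from faster decline.

You could conclude that lower whole-blood frataxin is moderately associated with worse neurological status after adjustment for age and sex. A partial correlation of −0.4 in 120 people has a 95% interval of roughly −0.24 to −0.54 and accounts for about 16% of the remaining variance. That supports blood frataxin as a group-level marker of severity. It would not establish individual prognosis, neuronal frataxin levels, information beyond repeat length, or that raising blood frataxin improves symptoms.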